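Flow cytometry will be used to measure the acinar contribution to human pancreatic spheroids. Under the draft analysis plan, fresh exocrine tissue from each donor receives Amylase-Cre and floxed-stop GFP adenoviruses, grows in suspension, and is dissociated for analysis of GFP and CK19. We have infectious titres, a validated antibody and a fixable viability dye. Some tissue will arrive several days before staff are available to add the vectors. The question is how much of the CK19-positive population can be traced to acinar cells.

A quick reading after ordinary warm transduction would assign the large GFP-negative, CK19-positive population to pre-existing ducts. Many of those events could be former acinar cells that never made Cre, because the Amylase promoter shuts down at 37°C while vectors are being delivered. No gating strategy can recover that missing label.

Our main safeguard is a full night of virus exposure at 4°C. Chilling maintains the acinar state without preventing adenoviral transduction, leaving the promoter available on rewarming. Shortening this to three hours can forfeit the benefit.

1. Rinse undissociated clusters twice with PBS, settling for five minutes per rinse.
2. Transfer them to cold Advanced RPMI containing antibiotics and no serum.
3. Dose each vector at a multiplicity of 100. Stock volume equals 100 × cell number ÷ infectious titre, so a million cells need 10 µL at 10¹⁰ infectious units per mL.
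4. Refrigerate overnight at 4–8°C.
5. Remove unbound virus by washing, and add about 10 mL of medium with 5% fetal bovine serum per 100 µL of settled cells.
6. Grow at 37°C in non-adherent dishes, replacing medium every second day.
7. After about five warm days, dissociate, stain and measure GFP among viable single cells and within the CK19 gate.

Tissue that must wait will be refrigerated in serum-containing medium for up to a week, and the delay recorded. A warm week leaves very few cells able to be labelled, while cold storage beyond ten days brings necrosis.

Reporter-only cells will define background, constitutive GFP will test delivery, and an early amylase stain will test specificity. Labelling can approach 30% in plated cells, but evidence is thin and suspension needs confirmation, so we will split the first donor between cold and warm overnight exposure. Provided specificity holds, the GFP-positive share of CK19-positive cells will be reported as a lower bound on acinar contribution.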